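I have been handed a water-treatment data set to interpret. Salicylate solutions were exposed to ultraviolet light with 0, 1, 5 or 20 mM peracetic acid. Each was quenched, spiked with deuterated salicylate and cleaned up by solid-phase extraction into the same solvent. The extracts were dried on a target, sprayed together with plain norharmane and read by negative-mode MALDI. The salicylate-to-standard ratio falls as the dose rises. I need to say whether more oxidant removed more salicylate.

The oxidant was quenched and the samples were cleaned up before they met any matrix. That decides how I read the decline.

I would hesitate if peracetic acid had been in the norharmane spray. Used that way on tissue, it helps only around 5 mM, and by 10 mM it gives coarser crystals and weaker signal. I would then need neighboring concentrations and a look through the microscope. Here every extract received the same additive-free coating, so the treatment dose had no such route to the crystals. The deuterated standard also corrects for differences in recovery and ionization.

I can therefore do the ordinary analysis. I will convert the ratios to concentrations with a calibration curve, confirm that the blanks are clean, and flag anything below the quantification limit. Fractional removal due to the oxidant is 1 minus the treated concentration divided by the light-only concentration. I will plot that against dose with the replicate spread. Provided the differences exceed that spread, I will report that higher doses removed more salicylate.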